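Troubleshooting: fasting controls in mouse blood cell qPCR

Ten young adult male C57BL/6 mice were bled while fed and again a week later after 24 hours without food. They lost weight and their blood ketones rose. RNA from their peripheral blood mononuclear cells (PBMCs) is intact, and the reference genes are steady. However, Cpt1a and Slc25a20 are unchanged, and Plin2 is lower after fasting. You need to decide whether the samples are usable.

Most people would repeat the fast, but these results do not justify that. These PPARα targets rise in fasting human PBMCs, whereas in mice fasted for 24 hours, Cpt1a and Slc25a20 show no clear rise and Plin2 falls.

Run Srebf1, Insig1 and Scd1 on the existing cDNA instead, because falling insulin represses the SREBP-1 pathway. Normalize to your reference genes, and keep the samples if all three decrease from fed levels across the group. Results differ between laboratories, so check this pattern in your own paired samples before adopting it routinely.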